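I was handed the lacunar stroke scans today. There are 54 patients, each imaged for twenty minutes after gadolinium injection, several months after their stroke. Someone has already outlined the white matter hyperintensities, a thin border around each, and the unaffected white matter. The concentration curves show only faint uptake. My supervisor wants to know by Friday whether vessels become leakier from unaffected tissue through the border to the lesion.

What would a steeper Patlak slope tell me? PS is roughly permeability times vessel surface, so either could raise it. I need the intercept, plasma volume (vp), as well.

I'll strip fluid from the masks, fit regional average curves and tabulate both parameters. Reports conflict on whether vp rises or falls in lesions and borders, so I must look for myself. If PS plotted against vp shows overlapping, roughly parallel linear trends, I'll fit `mmrm(PS ~ region + vp + us(region | id), data = d)` and its counterpart without vp. Friday's table gets both sets of contrasts, their confidence intervals and the vp coefficient.

The wording needs the most care. Raw contrasts give leakage per tissue volume, and a surviving increase only suggests leakier walls. If it vanishes, I still can't call the barrier normal. Lesions may contain fewer, wider vessels with more plasma per unit wall, so I could be adjusting away a real change.

Afterwards I'll check depth-matched tissue, clinical covariates, within-patient versus between-patient vp, and an extended Tofts refit.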